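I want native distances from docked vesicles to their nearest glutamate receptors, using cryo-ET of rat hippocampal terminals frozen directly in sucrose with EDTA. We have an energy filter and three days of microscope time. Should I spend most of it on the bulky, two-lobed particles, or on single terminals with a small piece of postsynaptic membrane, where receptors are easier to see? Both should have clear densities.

Your measurement crosses from one membrane to another, and the two kinds of target differ in how much remains of the far side. When a joined structure is partly stripped away, each face can keep its own organisation while the separation changes. Any distance spanning the join inherits that change.

Here the vesicle is on one side of the cleft and the receptor on the other. An enlarged gap beside those small membrane pieces would make receptors seem farther from release sites than they are, however precisely you located them.

Such enlargement can occur in your buffer. Terminals bearing only an open postsynaptic patch can have clefts around 40 nm, versus 31 nm at intact synapses, an increase of about 30% that leaves the density looking fine. Those with a sealed postsynaptic lobe come in near 32 nm. The cause is unproven, and the numbers aren't widely replicated.

Give most of your time to the two-lobed particles, stepping through each reconstruction to confirm that the postsynaptic lobe closes. Set doubtful ones aside. Collect some open patches from the same grids, since they are useful for receptor averaging, but tabulate their cleft widths separately. Verify the sealed widths against intact synapses, and then calculate vesicle-to-receptor distances from the sealed set only.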